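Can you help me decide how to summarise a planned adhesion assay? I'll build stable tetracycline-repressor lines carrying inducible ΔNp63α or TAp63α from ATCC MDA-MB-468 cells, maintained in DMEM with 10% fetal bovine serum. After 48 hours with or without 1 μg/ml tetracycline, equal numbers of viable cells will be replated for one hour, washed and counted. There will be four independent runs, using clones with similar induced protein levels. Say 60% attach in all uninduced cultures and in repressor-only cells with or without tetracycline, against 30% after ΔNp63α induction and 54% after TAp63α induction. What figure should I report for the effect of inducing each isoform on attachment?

My first thought is whether 60% is a sound baseline. Stocks vary, so could these cells make enough p63 of their own to distort the comparison? I would expect little in ATCC MDA-MB-468 relative to an induced transgene. More importantly, whatever is there is also present in each clone's uninduced control, so I am still measuring what induction adds. Leaky expression, perhaps from tetracycline traces in serum, could shrink the contrast, but a meaningful leak should pull the uninduced ΔNp63α cultures below the repressor-only cells. Both sit at 60%.

Next I wonder whether the inducer runs out. Taking a rough half-life of one day in medium, about 0.25 μg/ml remains at 48 hours, still above the tens of nanograms per millilitre that usually relieve repression. The one-hour replating is too brief to undo two days of altered gene expression, and the repressor-only cells show that the drug itself leaves attachment unchanged.

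Could the assay be saturated? With 60% attached and the lowest value at 30%, I have room in both directions. Division takes roughly a day or two, so growth during that hour contributes a few percent at most, and replating equal viable numbers removes earlier differences in cell yield.

I would therefore report each isoform against its own uninduced control. Inducing ΔNp63α reduces one-hour attachment by 50%, from 60% to 30%, which is 30 percentage points or a ratio of 0.50. Inducing TAp63α reduces it by 10%, from 60% to 54%, which is 6 percentage points or a ratio of 0.90. I would give those ratios with confidence intervals from the four paired runs, which will show whether the small TAp63α effect is distinguishable from no change.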